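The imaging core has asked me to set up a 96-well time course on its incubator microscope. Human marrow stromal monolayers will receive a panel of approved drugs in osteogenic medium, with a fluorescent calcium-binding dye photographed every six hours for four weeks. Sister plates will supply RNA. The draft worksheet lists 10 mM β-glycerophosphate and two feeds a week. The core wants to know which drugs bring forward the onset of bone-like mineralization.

A camera changes nothing about the chemistry in the wells. With β-glycerophosphate, free phosphate builds up according to the donor's alkaline phosphatase and the culture's maturity, then falls whenever I feed. A drug that raises the enzyme would raise its own wells' phosphate dose. I could see earlier fluorescence and altered markers from that alone.

So I will strike it from the worksheet and give every well 3 mM sodium phosphate, diluting a sterile 0.3 M, pH 7.4 stock a hundredfold. The RNA plates also get induced controls lacking that addition.

The dye cannot distinguish bone-like mineral from precipitate, and infrared might not either. For each hit, I will rinse dye-free duplicates in Tris-buffered saline and extract them with 1 M hydrochloric acid at 37 °C for two days. Cresolphthalein complexone gives me calcium and malachite green gives me phosphate. Hits with molar ratios substantially under 1.63 get flagged.

This approach has had mixed success elsewhere, so my pilot plate must show level phosphate between feeds and an acceptable ratio in these small wells.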